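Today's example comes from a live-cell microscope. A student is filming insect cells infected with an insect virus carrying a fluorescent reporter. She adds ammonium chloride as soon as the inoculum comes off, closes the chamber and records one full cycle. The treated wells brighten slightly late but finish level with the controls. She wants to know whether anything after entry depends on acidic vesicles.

Her movie covers every stage, so it feels as though she has tested them all. But her cells reached the fastest stage of viral growth having already spent hours in drug. Cells meeting the same dose for the first time at that stage can produce far less virus. Perhaps cells compensate during long exposure, or perhaps a sudden pH shift does its own damage. Neither explanation is established, and the evidence is limited to one virus, cell line and drug, so she has to look for herself.

First, she measures RNA and titer through a synchronized, untreated cycle to find their exponential rise, since fluorescence may trail behind.

Second, and this matters most, she starts the drug in different wells at different times: after adsorption, before the rise, halfway up, at the top and on the plateau. She spaces these closely, because sensitivity can disappear within a sixth of the cycle. Controls get identical medium changes, and everything is harvested together.

Third, she computes log10(treated/control) for RNA and titer at each start. Zero means no effect, and minus one means tenfold less. A sample taken at addition tells her whether material stopped accumulating or was lost.

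Fourth, she tests entry by binding virus in the cold, warming briefly with drug and washing it out. Slow entry could explain her lag.

Fifth, at any sensitive time, she examines empty and full capsids on gradients, any maturation cleavage on gels, and replication sites by double-stranded RNA staining. Before blaming assembly, she checks viral protein synthesis and compares a replication inhibitor.

Finally, she repeats the additions with bafilomycin and measures vesicle pH under both long and fresh exposure. Reacidification only during long exposure would support compensation. She may call acidification dispensable only if the vesicles were neutralized and no start time mattered.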